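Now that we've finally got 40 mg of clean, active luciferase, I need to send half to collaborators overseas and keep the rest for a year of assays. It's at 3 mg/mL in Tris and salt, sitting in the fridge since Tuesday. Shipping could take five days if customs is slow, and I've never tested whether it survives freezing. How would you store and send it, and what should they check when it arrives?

I'd flash-freeze it in small aliquots, keep your half at −80 °C and ship the rest on dry ice, but run a freezing test first. A few days in the fridge is usually fine, and the test takes only an afternoon.

1. Spin out any aggregate, then measure concentration and activity as your baseline.

2. Freeze 50 µL portions in liquid nitrogen with no additive, 10% glycerol and 20% glycerol. Thaw quickly, spin, and compare with matching unfrozen samples. About 90% recovery or better is good. For firefly luciferase, include 1 mM DTT and 1 mM EDTA, but omit DTT for Gaussia, which needs its disulfides.

3. Freeze the bulk in the best condition, keeping it concentrated. You have about 13 mL, so make 20 to 50 µL single-use aliquots for assays and 0.5 mL reserves. Split your share between two freezers.

4. Send screw-cap tubes with about 10 to 15 kg of dry ice in a thick, vented foam box, using a courier that will top it up. Seal the tubes in a gas-barrier pouch, since carbon dioxide can acidify samples. Ship on a Monday, with UN1845 labelling and import paperwork agreed beforehand. Sending a few aliquots first protects the rest.

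5. Ask them to confirm that dry ice remains and to leave the tubes unbagged at −80 °C for a few days so any carbon dioxide dissipates. They should then thaw one, check for cloudiness, spin it, and measure concentration and activity, with a gel to check for degradation. Include your protocol and buffer recipe. Raw light units differ between instruments, so both labs should compare against the same commercial standard.

If it dislikes freezing, use 50% glycerol at −20 °C, ship with −20 °C packs, and recheck activity monthly. For your own assays, dilute into buffer containing 1 mg/mL BSA, because losses to plastic can easily look like storage damage.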